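A food scientist would naturally assume that a softer gel has a weaker protein network. Yet heat-set legume gels containing calcium can yield easily under compression, probably because heating enlarges trapped bubbles. Stiffness under tiny deformations is less affected.

Ecologists likewise read land cover scores as percentages of habitat. These also fall where source maps disagree, so a species living in poorly mapped country seems to avoid almost everything. Each score has a second input.

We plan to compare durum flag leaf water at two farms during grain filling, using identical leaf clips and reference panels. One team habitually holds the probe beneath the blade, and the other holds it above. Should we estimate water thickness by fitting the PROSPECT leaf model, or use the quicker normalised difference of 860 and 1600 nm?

Any second input that differs between groups can pass for a real contrast. Match the parts:

- **Intended property:** network strength, habitat, leaf water.
- **Second input:** bubbles, map disagreement, leaf face.
- **False verdict:** a weak network, habitat avoidance, a wetter farm wherever the probe is held beneath.

Choose the model, whose equivalent water thickness shows no detectable face bias. The index favours the lower face, which in wheat reflects more near-infrared and less at 1600 nm. This probably comes from structure or composition, as the strong water bands favour the upper face. Before using any index, scan both faces of the same leaves at each farm and test the difference.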